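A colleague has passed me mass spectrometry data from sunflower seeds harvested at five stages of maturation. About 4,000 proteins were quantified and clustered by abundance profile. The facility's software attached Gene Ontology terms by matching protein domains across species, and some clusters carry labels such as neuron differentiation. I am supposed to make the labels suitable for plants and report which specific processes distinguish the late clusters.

Although these are protein measurements, the labels come from the same ontology used for genomes. Its non-plant terms sometimes have descendants or regulators that curators use for plants, so pruning from the top would silently discard legitimate categories.

What I need is a vocabulary grown from the bottom. Experimental annotations from all green plants go in first, then plant-restricted terms, then their ancestors, with sources tracked. Every clash with a taxon constraint gets its own look at the evidence. True plant processes stay, records that seem to be miscoded predictions go, and I rebuild the ancestors afterwards.

Labels left outside get lifted to the nearest allowed ancestor on each path. Neuron differentiation should at least leave me cell differentiation, as a tentative label with the original alongside. The clusters and the background of quantified proteins must get identical treatment.

Before testing enrichment, I'll explain any lost experimental records and any lingering animal terms. I'll also check the exclusions for seed dehydration, since a valid term can be missed simply because nobody has annotated it.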